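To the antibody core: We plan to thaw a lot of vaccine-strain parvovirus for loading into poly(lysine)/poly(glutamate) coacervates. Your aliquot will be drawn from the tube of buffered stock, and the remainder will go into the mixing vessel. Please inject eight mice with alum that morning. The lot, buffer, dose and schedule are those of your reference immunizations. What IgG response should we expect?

Reply: The mention of coacervates made me check what will reach the syringe, because a storage material that travels with an antigen can change how it performs. Parvovirus recovered from these polymers and given with alum raises less IgG than free virus, even when fully infectious. Leftover chains may mask epitopes or compete for alum, or the release solution may interfere.

Each of those explanations requires the antigen to have met the polymers or the release solution. Our aliquot comes out before mixing and meets neither, so it is simply free virus.

Expect titers around our reference range, with ordinary variation among mice. We'll adsorb it to alum as usual, follow the standard schedule, and report the geometric mean IgG titer against native antigen.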